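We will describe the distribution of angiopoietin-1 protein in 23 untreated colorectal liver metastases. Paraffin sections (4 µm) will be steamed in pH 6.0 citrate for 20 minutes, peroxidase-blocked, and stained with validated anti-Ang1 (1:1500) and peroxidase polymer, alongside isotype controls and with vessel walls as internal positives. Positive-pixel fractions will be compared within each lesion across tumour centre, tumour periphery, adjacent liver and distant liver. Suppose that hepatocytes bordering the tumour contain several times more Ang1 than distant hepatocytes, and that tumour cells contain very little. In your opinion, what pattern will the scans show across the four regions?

Ang1 is a secreted protein, so staining in a hepatocyte does not by itself show that the cell made it, since it could have bound or taken up protein released nearby. That would matter if the study aimed to identify the producing cell. The stated aim, however, is to describe where the protein is, and the supposition concerns how much the cells contain. Ang1 in a hepatocyte will stain whichever way it arrived, so its origin does not alter the expected map.

The scans should show the highest positive-pixel fraction in adjacent liver, seen as a rim of brown, mainly cytoplasmic hepatocyte staining around each metastasis. Distant liver should be clearly weaker. Tumour centre and tumour periphery should both be low, with largely unstained cancer cells and scattered positive vessel walls. The periphery may read slightly above the centre where it includes entrapped hepatocytes. The ratio between adjacent and distant liver need not match the difference in protein content, because the pixel fraction measures the area above a threshold.

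The design suits this question. Comparing regions within each lesion controls much of the variation in fixation and staining, the isotype controls reveal nonspecific background, and positive vessel walls confirm that pale tumour regions were successfully stained. Across 23 lesions, the expected order is adjacent liver first, distant liver next, and the two tumour regions at the low end.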